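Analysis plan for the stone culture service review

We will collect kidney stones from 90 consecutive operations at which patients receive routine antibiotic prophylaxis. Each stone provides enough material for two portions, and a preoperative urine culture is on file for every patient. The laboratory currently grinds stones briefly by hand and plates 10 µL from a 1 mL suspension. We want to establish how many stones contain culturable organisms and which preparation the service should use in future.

The primary outcome will be growth versus no growth under two preparations. One colony equals 100 CFU/mL, so incomplete release can erase a weak positive. Comparing counts only among stones that grow both ways would omit exactly those cases.

Mass-matched portions will be randomized to grinding or bead beating, each in 1 mL of buffer. Beating will use metal beads in a reinforced tube for one 15-second cycle at about 8,000 rpm, which is expected to gain more through release than it loses through killing. Blood and MacConkey plates will be incubated for 48–72 hours at 37°C in 5% carbon dioxide, and all growth will be identified.

With b stones positive only after beating and c only after grinding, we will report the gain as (b − c)/n for n stones and apply the exact McNemar test. If c is zero, the two-sided P is 2 × 0.5^b. Overall agreement will not decide the choice, because it can conceal one-sided misses.

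Extra positives will be checked against portion weights, processing blanks and urine isolates. The expected advantage rests on limited evidence and may shrink with thorough grinding.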